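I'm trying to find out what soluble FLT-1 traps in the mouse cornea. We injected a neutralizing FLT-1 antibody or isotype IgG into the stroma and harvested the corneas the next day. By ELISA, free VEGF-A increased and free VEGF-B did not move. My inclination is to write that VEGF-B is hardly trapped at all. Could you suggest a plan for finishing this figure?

A trapped ligand appears in your ELISA only after it leaves the receptor. An antibody can dislodge one ligand and spare another at an overlapping site, so abundant trapped VEGF-B could give exactly your result. Whether yours does this needs testing.

Bind each ligand to plated FLT-1 first. Then apply isotype or antibody, spanning the expected corneal exposure, with ligand held constant. After roughly six hours, wash and compare retained ligand.

If VEGF-B stays attached, leave its status open and knock down soluble FLT-1. If it detaches, consider a small pool or quick clearance.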